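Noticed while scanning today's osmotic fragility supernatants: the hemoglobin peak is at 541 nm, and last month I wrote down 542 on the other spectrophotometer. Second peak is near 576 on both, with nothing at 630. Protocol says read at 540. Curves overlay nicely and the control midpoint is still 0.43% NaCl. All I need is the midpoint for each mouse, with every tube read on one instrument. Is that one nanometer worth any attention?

No, one nanometer is well within the normal disagreement between two spectrophotometers. Oxyhemoglobin has peaks at about 541 to 542 and 576 to 577 nm, and nothing at 630 means there is no appreciable methemoglobin, so your spectra look as they should.

Keep reading at 540. The peak is broad, and any small difference in response cancels when you express each tube as a percentage of that mouse's fully lysed tube on the same instrument. Your overlaying curves and unchanged control midpoint of 0.43% NaCl bear that out, so go ahead and calculate the midpoints.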